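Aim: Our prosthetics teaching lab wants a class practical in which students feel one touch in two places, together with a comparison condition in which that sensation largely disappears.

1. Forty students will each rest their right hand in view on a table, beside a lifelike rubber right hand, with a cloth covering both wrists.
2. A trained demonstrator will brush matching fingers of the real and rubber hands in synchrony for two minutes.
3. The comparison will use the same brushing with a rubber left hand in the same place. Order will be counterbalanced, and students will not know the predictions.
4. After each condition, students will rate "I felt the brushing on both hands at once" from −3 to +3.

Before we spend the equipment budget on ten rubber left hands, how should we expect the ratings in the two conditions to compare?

The rating asks where students feel brushing, whereas swapping a right hand for a left mainly changes whether the rubber hand could belong to them. For the comparison to work, losing that sense of ownership must also remove the second touch. I see nothing in the outline that establishes this.

The main condition looks reasonable. The real hand stays visible, so students have little reason to relocate the touch entirely, while a nearby rubber hand receives equally well-timed strokes. That could produce a feeling of touch in both places. Counterbalancing deals with order, the cloth hides the disconnected wrist, and keeping the predictions private limits deliberate compliance, so none of those worries me much.

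With the left hand, however, much of the evidence for a shared touch survives. Students still see a brush moving over a lifelike finger, close to their own, exactly when they feel each stroke. They could reject the hand as theirs and still feel that the brushing somehow occurs there too. Some may also agree with the statement simply because they see two hands being brushed at once and feel one of them. The reversed finger order should weaken the match, but the middle finger stays in roughly the same place, and the timing is untouched.

I would therefore expect somewhat lower ratings with the left hand, with considerable overlap and a real possibility of little difference. I am fairly confident that ownership would fall, but much less confident that this particular rating would move into clear disagreement. Forty students could detect a modest average shift without most of them experiencing the disappearance that the practical is meant to demonstrate.

I would hold off buying the ten left hands and use the existing right hands with clearly alternating strokes as the comparison. That removes the timing which ties the seen touch to the felt one, and it costs nothing. Because alternating strokes make “at once” false by definition, I would reword the item for both conditions as “I felt touch on the rubber hand as well as on my own.” I would then try both conditions on a handful of uninformed volunteers before putting the practical in the timetable.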